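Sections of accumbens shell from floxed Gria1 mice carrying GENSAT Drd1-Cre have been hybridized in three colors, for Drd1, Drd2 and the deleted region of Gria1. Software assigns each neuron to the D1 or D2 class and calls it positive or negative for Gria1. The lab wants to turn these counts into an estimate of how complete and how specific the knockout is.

The driver is what stands out, because this line can leave most shell D2 neurons without a floxed gene's message. Permanent recombination during development might explain that, but the cause and its generality are unproven. D2 retention must therefore be treated as an unknown.

Within one cell type, let r be the fraction of neurons retaining normal expression. These score positive at a rate C, measured in Cre-negative mice. The remainder score positive at a rate N, measured in germline nulls. N can be around a fifth under one-dot scoring, since stray signal or truncated transcripts can produce dots. Probe boundaries and RT-PCR across the deletion help assess the latter.

The conditional animal contains a mixture, so its positive fraction is

P = rC + (1 − r)N.

Rearranging gives

r = (P − N) / (C − N).

The rates transfer between genotypes only if all three are processed together and scored blind, with common thresholds chosen from the references. Simply dividing the mutant's D1 fraction by its D2 fraction assumes both that N is zero and that D2 cells are untouched. Instead, solve for each type separately. Specific deletion requires r near 0 in D1 cells and near 1 in D2 cells.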